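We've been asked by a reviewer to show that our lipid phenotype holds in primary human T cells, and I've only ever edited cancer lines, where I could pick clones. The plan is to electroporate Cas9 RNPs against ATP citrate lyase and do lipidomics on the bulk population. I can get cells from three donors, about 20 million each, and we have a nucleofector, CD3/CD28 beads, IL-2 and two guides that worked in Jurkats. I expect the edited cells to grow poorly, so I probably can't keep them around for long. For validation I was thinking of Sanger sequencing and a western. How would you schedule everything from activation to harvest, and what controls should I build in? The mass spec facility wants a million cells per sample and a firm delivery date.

I'd harvest on day 7 and book delivery for day 14, allowing time for validation.

1. Day 0: Activate with 1:1 beads and 100 U/ml IL-2.
2. Day 2: Remove beads and electroporate three million cells per condition per donor: each guide separately, an AAVS1 cutting control and mock.
3. Day 5: Sanger sequence, aiming for over 70% frameshifts. Replate at equal density in one serum lot, matching your original conditions.
4. Day 7: Record viability, wash in cold ammonium acetate and freeze triplicate million-cell pellets at minus 80°C, plus a cell-free blank. Take western and repeat Sanger samples, since unedited cells can take over.

Pilot one donor before confirming the date, freezing the remaining cells. If ACLY protein persists, harvest on day 9.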